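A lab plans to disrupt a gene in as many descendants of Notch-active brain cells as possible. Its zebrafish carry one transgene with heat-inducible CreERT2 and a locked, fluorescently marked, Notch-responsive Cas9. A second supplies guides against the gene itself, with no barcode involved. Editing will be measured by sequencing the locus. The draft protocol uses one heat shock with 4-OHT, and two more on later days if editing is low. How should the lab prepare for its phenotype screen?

**1. Suppose most copies of the gene come back unedited. Does that show that few cells had Notch-active ancestors, and will the two reserve shocks help?**

It does not show that, because induction may have been too weak. In zebrafish where a Notch-responsive Cas9 edits a four-site barcode, a single shock edits only about a fifth of mappable brain barcodes in marker-selected fish, even though Cre excision is permanent. Three widely spaced shocks look scarcely better on a gel, so the reserve shocks are a poor fallback. An early shock followed by many closely spaced pulses edits about four-fifths.

**2. What exactly should the lab try?**

It should try the entire cycling schedule. Embryos are heated to 37°C for 35 minutes at 8 hours post-fertilization and held overnight at 28.5°C in 10 µM 4-OHT. At 24 hours, carriers of the guide transgene go individually into PCR tubes containing 100 µl of 10 µM 4-OHT in embryo medium. A thermocycler then alternates 25 minutes at 37°C with 45 minutes at 28.5°C, 16 times, with fresh drug after the fourth cycle. When it finishes, at about two days, the embryos move to dishes of 10 µM 4-OHT for four hours at 28.5°C. Losses should be recorded from the beginning, since loss rates in Cas9-expressing fish aren't established.

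**3. How should the lab decide whether to adopt it?**

The gain is known for the barcode recorder and isn't established for this design, so the lab should divide one clutch between its draft protocol and cycling, with matched 4-OHT. At three days, it should sequence the locus in the brains of several embryos from each group and compare edited fractions. Those embryos should be chosen for carrying both transgenes, regardless of Cas9 fluorescence, because picking only glowing ones would hide failed induction. If cycling edits substantially more copies, the lab should use all of it for the screen.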